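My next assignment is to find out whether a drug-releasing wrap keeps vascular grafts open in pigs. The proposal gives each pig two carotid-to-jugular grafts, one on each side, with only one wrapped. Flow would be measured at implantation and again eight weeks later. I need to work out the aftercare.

These paired readings come from grafting both jugulars. Among goats grafted that way, some need euthanasia within about a month, with both veins narrowed and the brain swollen. Labs' findings differ, and whether pigs follow suit is unsettled, but I could lose animals before week eight. I'll check ours with baseline and weekly jugular ultrasound, plus daily observation for dullness, unsteadiness, seizures and other neurological signs. Any sign, or narrowing on both sides, gets urgent veterinary review. I'd then try single grafts in the remaining pigs and, since that may not protect them, keep monitoring.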